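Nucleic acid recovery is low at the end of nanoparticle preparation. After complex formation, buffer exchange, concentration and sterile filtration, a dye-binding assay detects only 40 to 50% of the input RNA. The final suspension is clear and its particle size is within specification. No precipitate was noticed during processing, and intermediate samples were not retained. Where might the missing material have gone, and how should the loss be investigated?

The likeliest explanation is that much of the RNA is still present but hidden from the dye, because complexed RNA gives a weak signal. Unless the assay already includes a validated release step, check that before changing the process.

1. Test for masking with the existing sample. Use about 0.5 to 1% Triton X-100 for lipid particles, or titrate heparin into polyplexes until the signal plateaus. Prepare standards from the same RNA with the same additives, and include an RNA spike. Freshly formed, unprocessed complexes should read close to 100% after release.
2. Suspect the sterile filter next. It can adsorb particles, retain liquid and remove aggregates, so a clear filtrate of the correct size does not exclude earlier aggregation. Compare RNA and size before and after filtration. A smaller, prewetted, low-binding filter and a buffer chase reduce losses, while heavy aggregation calls for a change of buffer or gentler concentration.
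3. Check the concentrator, where particles can form an invisible film on the membrane. Spin more gently, stop at a larger volume, mix between short spins and rinse the membrane into the product.
4. Examine buffer exchange. Particles can bind to resin or dialysis membranes, or elute outside the collected fractions. Column desalting of polyplexes into PBS can create aggregates that the filter later removes, so check size across this step, though that loss alone may be modest. Uncomplexed RNA can also pass through high-cutoff membranes, in which case adjust the carrier to RNA ratio.

To locate the loss, run one batch and retain samples of the input and the product after every step, along with all filtrates and rinses, in low-binding tubes. Weigh the tubes to obtain volumes, assay everything on one plate with and without release agent, and compare total RNA mass at each stage. There may be no single culprit, since three steps at 77% recovery leave about 46%.

If the balance still does not close, extract the used membranes with release agent and run released RNA on a gel to look for degradation. If filtration losses prove unavoidable, filter the components and assemble aseptically, checking that the unfiltered product is free of aggregates.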